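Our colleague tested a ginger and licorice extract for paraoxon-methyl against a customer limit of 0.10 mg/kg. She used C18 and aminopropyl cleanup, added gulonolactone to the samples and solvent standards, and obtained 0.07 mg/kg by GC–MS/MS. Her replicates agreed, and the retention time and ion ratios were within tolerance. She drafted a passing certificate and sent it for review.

Most reviewers would sign, reasoning that matrix enhances oxon signals and 0.07 is therefore an upper bound. Yet paraoxon-methyl, like fenchlorphos oxon, can lose about half its response in herbal extracts. Putting gulonolactone in every vial is no guarantee, because the protectant and matrix together may produce the loss. Provisionally doubled, her result is 0.14 mg/kg, so the lot should be held. That estimate rests on limited evidence and cannot go on a certificate.

She should spike the product before extraction and after cleanup at levels bracketing 0.10 mg/kg, then run both beside equivalent solvent standards, in triplicate, with and without protectant. After she subtracts unspiked responses, a post-cleanup spike weaker than the standard shows a measurement loss. A pre-extraction spike weaker than the post-cleanup spike shows a preparation loss.

If omitting gulonolactone restores the oxon, she can inject separately for it and keep the protectant for analytes that benefit. Otherwise, she should try standard addition. Before reporting, independent spikes at the limit must give 70–120% recovery with RSD no higher than 20%.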